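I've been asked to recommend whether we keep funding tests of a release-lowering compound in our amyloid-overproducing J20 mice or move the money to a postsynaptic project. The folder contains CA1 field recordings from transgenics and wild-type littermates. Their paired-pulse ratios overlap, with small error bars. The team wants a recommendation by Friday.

First I need FM1-43 unloading or pHluorin imaging in both genotypes. The funding choice depends on whether release is elevated, and matching ratios cannot exclude that. I need the direction too: low oligomer doses can boost release, higher ones can suppress it, and mouse models differ.

The ratio is read through AMPA receptors. If amyloid leaves them desensitized at rest, the first pulse may cause less additional desensitization, lifting the ratio just as extra release lowers it. Small error bars wouldn't expose that bias. Still, this account hasn't been replicated, and labs disagree over whether desensitization normally depresses the ratio, so I must check our tissue.

As backup, I'll request recordings from both genotypes in 100 µM cyclothiazide to block desensitization, matching solvent and exposure. Time-matched slices without it will separate the drug's own effect from drift.

On Friday I'll recommend holding the decision until we have images, which will outweigh the ratios. Elevated release would justify testing the compound. Normal or reduced release would favor moving the money.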